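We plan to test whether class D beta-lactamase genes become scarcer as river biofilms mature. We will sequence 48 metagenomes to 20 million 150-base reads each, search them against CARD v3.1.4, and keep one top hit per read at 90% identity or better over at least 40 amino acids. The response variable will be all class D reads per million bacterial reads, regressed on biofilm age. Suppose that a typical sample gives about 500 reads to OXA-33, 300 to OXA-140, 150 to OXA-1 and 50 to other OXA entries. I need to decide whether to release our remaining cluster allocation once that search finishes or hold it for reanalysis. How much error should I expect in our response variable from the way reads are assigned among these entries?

What happens to a read that fits several OXA entries? Related variants can be identical across the 150 ÷ 3 = 50 amino acids a read covers, so the winner may be arbitrary. I would not take 500 reads assigned to OXA-33 as evidence that this particular allele is present.

Does that ambiguity reach the response variable? I count 500 + 300 + 150 + 50 = 1,000 class D reads. If every OXA-33 read really belonged to OXA-1, I would count 0 + 300 + 650 + 50 = 1,000. All these entries are class D, and the bacterial denominator is unchanged.

Could ties duplicate or discard reads? Keeping one top hit counts each qualifying read once, however many entries it matches, so I see no route to either.

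Could reads cross into another class? Other beta-lactamase classes share short catalytic motifs with class D, but are far too divergent for me to expect appreciable confusion at 90% identity over 40 amino acids. The same threshold should exclude related proteins such as BlaR sensors.

What about divergent environmental genes that miss the cutoff? They limit the conclusion to class D genes resembling those in CARD, but reassigning the accepted reads would not recover them. Likewise, counting noise of about √1,000 ≈ 32 reads, or 3.2%, remains whichever names those reads receive.

Would I hold the allocation, then? I expect essentially zero error in the class total from assignment among these entries, and I am highly confident because swaps within a sum cancel exactly. Release it when the search finishes.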